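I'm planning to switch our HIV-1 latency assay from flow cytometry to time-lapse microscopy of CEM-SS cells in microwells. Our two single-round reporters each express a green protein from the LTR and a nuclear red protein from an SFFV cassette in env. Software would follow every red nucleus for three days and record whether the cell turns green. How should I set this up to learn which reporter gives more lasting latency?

Tracking will show how long a cell stays dark, but it cannot tell you whether the vector's layout made it so. Your red cassette lies between the tat/rev coding exons, where an insert can starve the provirus of Tat and Rev. The resulting silence looks like latency on any instrument.

1. Test your own plasmids, as the outcome varies from lab to lab. Transfect each one and its unmodified parent side by side.
2. Use RT-qPCR to measure spliced tat and rev, jointly and separately, and divide by gag RNA.
3. Retain a design that roughly equals its parent. If it falls far short, place the red cassette downstream of the second coding exons and repeat the measurement.
4. Image several inocula of each construct. In unstimulated CEM-SS cells, latency drops as dose rises, possibly because extra proviruses contribute more Tat.
5. Count all cells in brightfield, since tracking only red nuclei won't give you total infection.

Plot the green fraction of infected cells against total infection, and compare time spent silent between cultures infected to the same level.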